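A mass spectrometrist who sees crisp protein peaks naturally assumes that the sample is in working order. But ammonium acetate, the customary spray buffer, slows the enzymatic construction of iron-sulfur clusters while leaving the spectra handsome. It may compete for iron, or for a site on the enzyme that supplies sulfur.

Microbiologists can be similarly reassured by a steady pH. Citrate-phosphate keeps a yeast culture near neutral, yet makes the cells wait much longer before multiplying, for reasons nobody has established. No common mechanism is known. What recurs is a buffer that performs its duty while altering the timing of the process under study.

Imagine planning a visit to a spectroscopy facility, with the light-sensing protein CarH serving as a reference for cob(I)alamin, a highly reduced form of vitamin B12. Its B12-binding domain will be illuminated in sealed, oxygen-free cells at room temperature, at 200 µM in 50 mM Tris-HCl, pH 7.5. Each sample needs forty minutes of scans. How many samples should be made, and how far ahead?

That timetable rests on a lifetime in a single medium, whose chief additive is abundant enough for small effects to add up. Tris occupies the position of the acetate and the citrate-phosphate, with one difference that has to be learned: here the clock runs fast. In this buffer, the cobalt passes entirely from Co(I) to Co(II) in roughly an hour. The reference would become a mixture during scanning, and extra replicates would faithfully reproduce it.

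The decay is slower in phosphate, though the chemistry behind the difference is uncertain. Before booking, exchange the protein fully into 50 mM sodium phosphate with 100 mM NaCl, pH 7.5. Time the loss of absorbance at 388 nm beside a Tris sample with the same pH, ionic strength, temperature, degassing and light exposure. No standard conversion factor exists, so let the measured phosphate curve set the usable scanning window. Illuminate each sample just before use, and if the window is under forty minutes, divide the scans among several fresh ones.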